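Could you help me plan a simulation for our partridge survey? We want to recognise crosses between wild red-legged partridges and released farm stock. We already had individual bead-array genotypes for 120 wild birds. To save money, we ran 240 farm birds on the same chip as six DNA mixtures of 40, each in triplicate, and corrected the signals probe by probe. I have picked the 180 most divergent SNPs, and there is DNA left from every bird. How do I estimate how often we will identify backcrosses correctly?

First deal with the farm frequencies, because using them directly may overstate your power. Pool measurement error adds apparent divergence, and rare alleles shared with wild birds may read as absent, making markers look more diagnostic than they are. Replicates and probe correction do not guarantee against this. A reserved pool would share the bias, and a high r² can conceal it.

1. Measure the inflation. Individually genotype the birds from some of your mixtures, preferably birds not used for probe calibration. Calculate Fst against the same wild sample twice, once from these genotypes and once from their pools. Record the difference both genome-wide and for your 180 SNPs.

2. Replace farm frequencies of 0 with ε and those of 1 with 1 − ε. Start at ε = 0.025, then refine it from the true frequencies of alleles the pools scored as absent.

3. For every resulting farm frequency f, draw from Beta(kf, k(1 − f)) with k = 200. Keep the first draw that is closer than f to the wild frequency. The direction matters, since accepting draws on both sides would just add noise. Leave the wild frequencies alone because they came from individuals.

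4. Simulate the two parental populations and recalculate panel Fst. Aim for a fall at least as large as the panel inflation from step 1. If it falls short, lower k and redraw.

5. Generate F1s and backcrosses from the adjusted populations, classify them, and report success for each class.

6. Repeat with farms and wild populations that had no role in choosing the SNPs, adjusting any that were pooled. Picking the most divergent markers introduces its own optimism.

This is a conservative heuristic with a narrow evidence base, checked only on simulated hybrids. Do not publish the adjusted frequencies as unbiased estimates, and test birds of known pedigree if you can get them.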